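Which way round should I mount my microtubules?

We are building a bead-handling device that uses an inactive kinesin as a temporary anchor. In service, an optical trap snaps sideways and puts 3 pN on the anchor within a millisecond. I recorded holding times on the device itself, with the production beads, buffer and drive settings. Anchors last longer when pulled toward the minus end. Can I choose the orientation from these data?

Yes. Lifetimes after a trap jump become doubtful when you use them to describe a protein under gradual or steady load. Sudden loading can create an asymmetry that slow ramps do not show, so that claim would need ramp measurements. Your anchors, however, will experience exactly the snap you tested, which leaves no difference in loading history between measurement and use. Plot survival for both orientations, counting early releases too, and bootstrap the fraction still attached at your required holding time. Then mount the microtubules in whichever orientation retains more beads.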